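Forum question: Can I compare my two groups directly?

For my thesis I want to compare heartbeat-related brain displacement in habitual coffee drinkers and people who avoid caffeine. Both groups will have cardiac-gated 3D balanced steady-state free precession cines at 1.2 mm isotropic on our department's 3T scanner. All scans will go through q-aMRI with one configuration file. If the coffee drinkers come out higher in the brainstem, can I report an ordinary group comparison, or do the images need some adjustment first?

Best answer: You can compare them in the ordinary way.

The situation to watch for with q-aMRI is one group being scanned with coarse voxels and the other with fine ones. On human brain cines of your type, motion fields look consistent from 1.2 to 1.8 mm isotropic, but coarser acquisitions, up to 3.0 mm, yield larger displacements. People tend to expect the opposite. The increase remains after padding to a shared matrix and smoothing across the same physical distance, so a group given a quicker, coarser scan can falsely appear to pulsate more.

You have 1.2 mm in both groups, on one scanner, with identical processing. There is no voxel-size mismatch to explain any difference you find, so proceed like this:

1. Acquire every participant's cine with the protocol you describe. It already meets the recommendation to hold one resolution within 1.2 to 1.8 mm.

2. Run each scan with your single configuration file, so that matrix, filters and smoothing stay alike.

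3. Define the brainstem region by the same rule for everyone, and do the same for any other planned regions.

4. Extract your chosen displacement summary in millimetres, giving one value per participant for each region.

5. Apply the between-group test or model you planned, with your planned covariates, and give the difference with its confidence interval.

6. State the scanner, sequence, voxel size and processing settings in your methods. Call the outcome apparent displacement, since a consistent measurement is not necessarily an accurate reading of true tissue movement.

You need no resolution adjustment and no extra scans at a second voxel size. If the coffee drinkers read higher, report that as a difference between your groups and carry on with the thesis as designed.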